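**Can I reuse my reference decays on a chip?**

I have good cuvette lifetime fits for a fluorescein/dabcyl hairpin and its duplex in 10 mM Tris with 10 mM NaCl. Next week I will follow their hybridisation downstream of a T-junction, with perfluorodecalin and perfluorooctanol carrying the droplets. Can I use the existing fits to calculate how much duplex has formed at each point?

**Best answer**

Change the buffer first, then record new references. In that oil mixture, a hairpin's decay can be distorted at low salt, however insensitive to salt it is in bulk. Your existing fits could therefore give false duplex fractions. The interface appears responsible, and more salt is the remedy.

Try 1 µM hairpin in **150 mM NaCl**, 25 mM Tris (pH 7.5) and 0.2 mM MgCl2. Give the complement and any other aqueous stream the same buffer.

Measure hairpin alone and finished duplex both on and off the chip. You want amplitude fractions within about 0.03, hairpin lifetimes within 10–20% and the duplex lifetime within about 3%. Support for 150 mM is limited to one system, so increase it in both formats if they differ. If that fails, test a surfactant that passivates better.

Once they match, and equilibrated samples read the same all along the channel, fit F = (1−α)F_start + αF_product, convolved with your instrument response. With both references fixed and normalised to unit total amplitude, α is your duplex fraction.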